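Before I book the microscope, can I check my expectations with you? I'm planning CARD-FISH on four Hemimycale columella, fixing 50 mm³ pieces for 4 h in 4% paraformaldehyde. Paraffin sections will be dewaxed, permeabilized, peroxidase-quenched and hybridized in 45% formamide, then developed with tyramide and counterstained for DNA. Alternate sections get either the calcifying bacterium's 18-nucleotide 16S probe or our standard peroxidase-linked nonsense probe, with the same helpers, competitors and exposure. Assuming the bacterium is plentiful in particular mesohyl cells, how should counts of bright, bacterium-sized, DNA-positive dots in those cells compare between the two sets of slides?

I'd expect many more dots with the specific probe, clustered in those mesohyl cells, and few or none with the nonsense probe. Only the specific probe should anchor peroxidase to the bacterial ribosomes and deposit tyramide there.

What could undo that? Sponge tissue can fluoresce by itself, and any native peroxidase that survives quenching could deposit dye without a probe. But to erase the difference, that background would have to form bright, bacterium-sized dots that coincide with DNA, in those same cells, in numbers rivalling a plentiful symbiont. That's a lot to ask. The solvents used for embedding and dewaxing extract much of the pigment, you have a quenching step, and amplified signal is normally well above the remaining glow. Diffuse fluorescence and most host granules would fail your size or DNA criteria anyway.

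Besides, neither source depends on the probe's sequence. Alternate sections with the same helpers, competitors, development and exposure should carry about the same background, so your nonsense slides will show how much there is. It might add a few dots to both sets, but it can't create an excess in just one.

So the straightforward expectation holds. In each of the four sponges, counts should be far higher with the specific probe, while the same cells on the nonsense slides should show the small DNA-stained bacteria with little or no tyramide signal. Go ahead and book the microscope.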